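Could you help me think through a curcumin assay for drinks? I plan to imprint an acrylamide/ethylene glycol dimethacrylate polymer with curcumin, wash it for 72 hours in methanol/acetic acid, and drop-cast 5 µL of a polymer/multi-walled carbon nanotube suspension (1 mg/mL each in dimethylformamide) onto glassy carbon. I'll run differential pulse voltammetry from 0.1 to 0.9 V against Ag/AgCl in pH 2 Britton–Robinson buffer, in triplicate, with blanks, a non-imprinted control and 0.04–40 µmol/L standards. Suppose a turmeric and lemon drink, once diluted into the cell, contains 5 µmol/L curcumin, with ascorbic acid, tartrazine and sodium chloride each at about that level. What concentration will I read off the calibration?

At pH 2, curcumin is chemically stable over the measurement and should oxidise at roughly 0.5–0.7 V, inside your window. The main question is whether anything else adds current there. Ascorbic acid is the obvious candidate, but on nanotube-coated carbon it usually oxidises at roughly 0.2–0.4 V, and the imprinted layer should favour curcumin uptake. A large excess could distort the baseline or chemically regenerate oxidised curcumin, but an equimolar amount should have only a small effect. Tartrazine oxidises near or beyond your upper limit, and 5 µmol/L sodium chloride is negligible beside the buffer.

Residual template could add a curcumin signal of its own. After 72 hours of washing, it is unlikely to rival a 5 µmol/L sample, and your blanks on the imprinted electrode would reveal it. It matters more near your lowest standard.

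Turmeric also contains demethoxycurcumin and bisdemethoxycurcumin, which may bind and oxidise similarly. They are normally the minor components, so they could bias a real drink upwards, perhaps by a few tens of percent, depending on their abundance and response. They aren't in the mixture you specify, and one HPLC comparison would size their contribution in actual products.

For the composition you describe, you should read about 5 µmol/L, with a rough uncertainty of 5–10%. Use the same accumulation time and solvent content for samples and standards, and multiply by the dilution factor to get the concentration in the drink.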